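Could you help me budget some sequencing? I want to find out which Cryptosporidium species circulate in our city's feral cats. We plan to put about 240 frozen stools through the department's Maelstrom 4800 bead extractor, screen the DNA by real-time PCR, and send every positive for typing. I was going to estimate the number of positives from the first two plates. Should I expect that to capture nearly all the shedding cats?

Measure inhibition before counting positives, because direct extraction may leave you with too few. Cat stool on that instrument can delay this PCR by about six cycles, and missed cats never reach typing.

Spike equal target DNA into water and into reactions with 2 µL of about ten negative extracts. If the extracts lag by more than three cycles, pilot a solvent wash on paired 100 mg aliquots, including known positives frozen like yours. In a hood, shake one of each pair hard with 1 mL of 2:1 chloroform:methanol for 30 seconds and vortex for 10 seconds. Spin for 5 minutes at 2,000 rpm, discard both liquid phases, dry the solids for 10 minutes at 40°C, and extract both aliquots.

Expect three to four cycles less delay, your existing positives retained, and possibly some new ones. Most strongly inhibited samples stay somewhat inhibited, so continue spiking negatives.

If the delay drops and all unspiked positives amplify at least as early, wash the collection and base your budget on the first washed plates.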